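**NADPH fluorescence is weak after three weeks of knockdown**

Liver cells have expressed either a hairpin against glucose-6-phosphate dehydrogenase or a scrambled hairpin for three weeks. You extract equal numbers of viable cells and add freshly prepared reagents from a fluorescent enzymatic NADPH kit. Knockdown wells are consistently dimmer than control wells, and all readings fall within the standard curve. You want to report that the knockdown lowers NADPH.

These readings arise because NADPH in each extract drives an enzyme cycle that generates a fluorescent product. Within the linear range, less NADPH gives less product in a fixed time. A decrease is also plausible biologically, since glucose-6-phosphate dehydrogenase is a major source of cytosolic NADPH.

Dimness becomes ambiguous when the reporter is a fluorescent protein that cells must make and maintain through days or weeks of disturbed redox metabolism. Such a sensor may stop working in the very group being studied. Here, the detection reagents were added fresh after extraction. They spent no time inside the knockdown cells, so the ordinary reading applies.

Subtract the reagent blank and convert fluorescence to NADPH using the standard curve. Correct for dilution, and divide by the number of cells extracted. Average the technical replicates, then compare the two hairpins using independent cultures as your replicates. Report the difference with its confidence interval. If that comparison supports a decrease, conclude that the knockdown lowers NADPH per cell.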